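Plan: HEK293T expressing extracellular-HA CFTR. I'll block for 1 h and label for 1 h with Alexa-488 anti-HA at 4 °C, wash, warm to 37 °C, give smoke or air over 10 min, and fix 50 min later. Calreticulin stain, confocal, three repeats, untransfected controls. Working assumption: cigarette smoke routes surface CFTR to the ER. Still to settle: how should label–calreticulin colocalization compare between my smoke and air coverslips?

At 4 °C, endocytosis is essentially stopped and antibody cannot enter intact cells, so the Alexa-488 marks only CFTR that was at the surface. Newly made CFTR in the ER stays unlabelled. Warming restarts trafficking, and the labelled pool then has about an hour to move.

Could rewarming and air exposure alone send that pool to the ER? Some will certainly be internalized, but surface CFTR normally enters early endosomes and mostly recycles, with a portion going to lysosomes. Neither route leads appreciably to the ER, and antibody cross-linking would tend to favour lysosomes. Both groups also share the same labelling and warming, so any small handling effect would appear in each and is unlikely to hide a smoke response.

If the working assumption is right, colocalization should be clearly higher with smoke. Air coverslips should show label at the plasma membrane and in scattered puncta, with low, incidental calreticulin overlap. Smoke coverslips should show weaker surface staining and more perinuclear or reticular label coinciding with calreticulin. Untransfected cells should show only background.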